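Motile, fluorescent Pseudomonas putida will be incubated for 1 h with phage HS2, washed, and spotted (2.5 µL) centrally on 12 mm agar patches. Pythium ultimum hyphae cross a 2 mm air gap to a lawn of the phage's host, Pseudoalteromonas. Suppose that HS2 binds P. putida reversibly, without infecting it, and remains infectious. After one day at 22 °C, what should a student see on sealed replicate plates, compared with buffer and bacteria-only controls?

The air gap means that anything reaching the lawn has to travel along the hyphae. Pythium hyphae carry a thin water film through which motile P. putida can swim, and reversible binding lets a phage ride across and then detach to infect its host.

You might wonder whether free phages could make the same journey. With a diffusion coefficient of roughly 5 µm² per second, a phage moves about 1 mm in a day, whereas the route from a central spot to the lawn is several millimetres. Bulk flow could cover that distance, but a 2.5 µL drop soaks into the agar, and sealed plates offer little evaporation to drive a current. Unless condensation floods the gap, passive transfer should be minor. A phage-only spot would confirm this directly.

Washing will also remove some reversibly bound phage, and more will detach on the way. However, losses would have to be nearly complete to erase the result, because a few delivered particles can multiply into visible clearing. Prompt washing and spotting should leave enough.

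Your student should therefore see fluorescent bacteria along the hyphae and at the far side, with plaques or merged clearing in the Pseudoalteromonas lawn where the hyphae arrive. The extent will vary with the number of bridges. Bacteria-only plates should show similar fluorescent spread without plaques, and buffer plates should show hyphae and an intact lawn with no bacterial fluorescence. That pattern supports carriage of HS2 by P. putida.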